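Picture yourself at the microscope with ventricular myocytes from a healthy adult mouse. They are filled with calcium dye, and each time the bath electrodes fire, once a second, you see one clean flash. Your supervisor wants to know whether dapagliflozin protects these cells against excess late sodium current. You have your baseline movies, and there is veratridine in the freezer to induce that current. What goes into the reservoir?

Try about 20 nanomolar, and expect flashes between stimuli within minutes. The micromolar doses familiar from voltage clamp can overshoot a hundredfold or more, leaving irreversibly overloaded cells that no drug will rescue. Why? Most likely, a few lingering channels admit sodium beat after beat, and the exchanger makes calcium accumulate too.

So let the unpaced flashes set your dose. Film continuously and count them. If there are none, creep upward. If cells begin to crumple, back off. That starting figure has only narrow support, so check that your own cells keep misfiring and stay alive throughout.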